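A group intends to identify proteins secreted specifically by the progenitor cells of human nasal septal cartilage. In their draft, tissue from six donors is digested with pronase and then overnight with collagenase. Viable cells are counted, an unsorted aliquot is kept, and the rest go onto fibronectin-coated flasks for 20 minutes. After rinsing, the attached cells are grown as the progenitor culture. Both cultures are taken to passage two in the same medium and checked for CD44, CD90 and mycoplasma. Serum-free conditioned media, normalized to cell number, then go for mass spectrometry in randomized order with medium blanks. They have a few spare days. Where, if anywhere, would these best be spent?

Six paired donors, matched medium and passage, randomized runs and medium blanks cover much of the variation downstream. Serum withdrawal may stress the cells, but both cultures experience it. The whole comparison, though, depends on one 20-minute step making the cultures different, and nothing in the draft measures whether it does.

Rapid attachment to fibronectin selects cells with abundant functional α5β1 integrin. These cells will have just spent a night in collagenase after pronase, which may leave surface receptors damaged even when viability is high. Such digests can permit successful selection, so failure is only a risk. Still, the cells left after rinsing could be a few nonspecific stragglers. Alternatively, ordinary septal chondrocytes might attach so readily that little is selected. Either population could fill a flask by passage two.

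Would CD44 and CD90 expose that? Probably not, because ordinary chondrocytes express both after expansion in monolayer. Every check could pass while the mass spectrometer compared two versions of the same population, with differences in starting density and number of doublings masquerading as progenitor biology.

What can be learned in a few days? Colony formation and differentiation would speak more directly to identity, but take weeks. Counting attachment takes hours, and the viable input count already provides the denominator. It cannot prove that the retained cells are progenitors, but it can expose a failed selection before six donors' samples are committed.

The spare days should go to the adhesion step. Using one pilot digest, they should count the fraction retained after 20 minutes on fibronectin and on albumin-blocked plastic, both immediately and after a few hours of recovery in suspension. If a small minority of fresh cells attaches, clearly above the albumin background, they should proceed as drafted and describe the proteins as enriched in cultures of fibronectin-selected cells. If that pattern appears only after recovery, they should add the recovery period for both arms. If most cells stick, or attachment never exceeds background, they should shorten the adhesion or soften the digestion, respectively, before processing the donors.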